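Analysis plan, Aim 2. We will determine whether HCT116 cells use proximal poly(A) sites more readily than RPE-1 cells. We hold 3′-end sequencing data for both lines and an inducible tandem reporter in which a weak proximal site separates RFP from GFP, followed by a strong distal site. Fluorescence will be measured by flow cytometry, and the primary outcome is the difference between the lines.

Only piggyBac-integrated reporters will enter this comparison, since transient plasmids can make different lines appear equivalent while passing site-strength and inhibitor checks. Three independent pools per construct and line will undergo two weeks of selection, then 48 hours of induction.

Each pool contributes one replicate: its median log2(RFP/GFP) among RFP-positive cells, minus that line's value for a control without the proximal site. Larger values indicate greater proximal usage. Because support for integration comes from few lines, we will verify the direction against our sequencing, including intronic sites.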